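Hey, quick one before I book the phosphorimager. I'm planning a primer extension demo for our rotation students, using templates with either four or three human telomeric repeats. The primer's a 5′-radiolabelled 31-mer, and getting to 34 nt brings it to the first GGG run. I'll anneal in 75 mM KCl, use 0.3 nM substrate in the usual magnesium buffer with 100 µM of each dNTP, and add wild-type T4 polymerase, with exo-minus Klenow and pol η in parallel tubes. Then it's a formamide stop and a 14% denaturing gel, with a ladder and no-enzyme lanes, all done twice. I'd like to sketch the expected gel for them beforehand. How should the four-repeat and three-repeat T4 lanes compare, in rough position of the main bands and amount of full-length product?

A single strand with four GGG runs can fold into an intramolecular G-quadruplex, and 75 mM potassium stabilises that fold well. Three runs can't make one alone. They would need a partner strand, and at 0.3 nM that association is negligible. T4 polymerase copies open template quickly but is poor at pushing through stable structure. It also has a strong 3′ to 5′ exonuclease, so at a block it repeatedly removes and replaces the last few nucleotides. With 100 µM dNTPs, resynthesis should keep most primer ends near the obstacle.

For the four-repeat T4 lane, draw a strong band or tight cluster at roughly 33–35 nt, just above the 31-mer, where the enzyme meets the first GGG run. Add little or no full-length product. Proofreading may shift the cluster down a nucleotide or two and give some faint shorter bands, so don't promise an exact stopping base.

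For the three-repeat T4 lane, draw most of the extended primer as a strong full-length band much higher up, with no comparable pile-up near 34 nt. Both no-enzyme lanes should show just the 31-mer, and any unannealed primer in the T4 tubes will tend to be chewed down.

Keep the KCl at about 75 mM in the extension mix so the fold stays stable. The students should then see one extra repeat turn nearly complete copying into a stall after about three nucleotides.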